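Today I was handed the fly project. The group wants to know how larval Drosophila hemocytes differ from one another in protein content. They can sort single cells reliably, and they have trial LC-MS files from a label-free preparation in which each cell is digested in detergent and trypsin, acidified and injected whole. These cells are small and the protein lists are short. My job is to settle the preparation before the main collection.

Those lists come from proteins cut up in a warm, mildly basic droplet, followed by software matching the pieces to predicted masses. In that droplet, existing disulfides persist and free cysteines can oxidize. The affected peptides no longer match, and collecting more cells the same way won't bring them back.

What I need most is dithiothreitol (DTT) in the droplet from the start. Alkylating would mean another addition and more side reactions, and I can do without it because the final acid suppresses reoxidation.

My provisional recipe, made fresh, is 1 mM DTT in 100 mM TEAB, pH 8.5, with trypsin at 3 ng/µL and Lys-C at 1.5 ng/µL, since the pair misses fewer sites. Dodecyl maltoside at 0.01% should be enough and spares the LC. I'll sort one hemocyte into each 1 µL portion, seal against evaporation and allow two hours at 50 °C, automating whatever I can. Straight afterwards, each well gets 3 µL of 0.5% TFA to reach roughly pH 2, then waits in the cold for direct injection. In the software, fixed carbamidomethylation has to go, because my cysteines will be unmodified.

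I can hope for up to about a fifth more precursors, with a smaller lift in proteins. Still, not every lab sees a benefit, and our instrument's sensitivity may matter. My first plate will hold hemocytes of similar size at 0, 0.5, 1 and 2 mM DTT, injected in random order. I'll use neither match-between-runs nor multi-cell references, since borrowed identifications could hide the difference. I'll keep the lowest dose that reaches the cysteine precursor plateau while leaving totals and cleavage unharmed.

Finding no cysteine peptides would send me to the search parameters first and the DTT stock second. Losing them late in the queue would make me suspect reoxidation and check pH and delay. I won't assume plates survive long storage. If anyone later wants a neutral or basic step, I'll alkylate, and if they want native disulfides, the DTT comes out.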